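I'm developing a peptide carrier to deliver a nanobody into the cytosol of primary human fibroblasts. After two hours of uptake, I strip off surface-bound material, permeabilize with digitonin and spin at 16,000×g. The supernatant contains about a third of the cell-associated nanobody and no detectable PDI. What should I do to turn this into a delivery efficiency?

Small membrane vesicles remain suspended at 16,000×g, and their contents look cytosolic on a blot. Your nanobody could still be inside endocytic carriers, which PDI does not track, so one third is an upper bound on the free nanobody extracted.

Respin at 100,000×g for 30 minutes at 4°C and confirm removal of an endosomal marker such as transferrin receptor. Check that an antibody against the nanobody depletes the remaining signal without detergent, while an irrelevant antibody does not. Using equal cell equivalents, report final supernatant / (final supernatant + both pellets).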